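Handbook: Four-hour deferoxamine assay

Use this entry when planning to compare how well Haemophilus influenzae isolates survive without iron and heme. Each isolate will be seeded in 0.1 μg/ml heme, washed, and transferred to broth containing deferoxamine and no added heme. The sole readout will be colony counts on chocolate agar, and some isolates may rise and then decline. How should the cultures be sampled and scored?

1. Keep the 0.1 μg/ml seed for every isolate. In some strains it makes RNA yields erratic even at peak counts, but this assay measures no RNA, and a richer seed would alter the survival being tested.
2. Plate serial dilutions from three independent cultures at time zero and every 30 minutes, so that both rise and fall are captured.
3. Divide each CFU/ml value by its starting value, so that inoculum differences do not distort the comparison.
4. Report any decline as the result, without correction.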